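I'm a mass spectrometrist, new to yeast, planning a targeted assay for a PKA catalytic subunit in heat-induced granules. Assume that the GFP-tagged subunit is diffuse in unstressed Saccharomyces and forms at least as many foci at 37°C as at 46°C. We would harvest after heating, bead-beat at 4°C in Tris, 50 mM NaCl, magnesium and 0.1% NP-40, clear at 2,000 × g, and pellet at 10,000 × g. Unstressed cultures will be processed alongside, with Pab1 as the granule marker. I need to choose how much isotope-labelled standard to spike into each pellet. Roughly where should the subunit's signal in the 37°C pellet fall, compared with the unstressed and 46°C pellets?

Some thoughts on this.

Do equal numbers of foci mean equal amounts in the pellet? Only if the foci hold similar amounts of protein and survive extraction equally well. Microscopy shows local concentration in a living cell. Your pellet reports what stays large after dilution, cooling, detergent and bead-beating.

Are the two temperatures alike in that respect? I doubt it. For yeast, 37°C is a mild stress at which cells still grow. At 46°C, growth stops and many proteins enter stable aggregates. Those heat granules survive lysis and sediment readily. Foci formed at 37°C are more likely to rest on weak, reversible contacts. I expect them to come apart once the cytoplasm is diluted, or to leave pieces too small for 10,000 × g.

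Could your buffer preserve them? Low salt and magnesium help some assemblies. But there is no crosslinker, and nothing maintains the crowding of the cell. Could the clearing spin remove the 46°C granules instead? It may take some, but I expect plenty to remain in suspension.

Will Pab1 settle the matter? It should pellet strongly after 46°C and much less after 37°C. That confirms recovery of the sturdy granules. It cannot show that kinase foci survived at the lower temperature. A low pellet signal would therefore not contradict the microscopy.

Where does that leave the signal? I expect the 37°C pellet to lie near the unstressed background and well below the 46°C pellet, despite the foci. I am fairly confident of the ranking against 46°C. I am less sure how close to background it will be, and I cannot justify a fold difference.

I would size the 37°C spike like the unstressed one and use more for 46°C. Before fixing the amounts, run one pilot measuring pellet and supernatant from all three conditions.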